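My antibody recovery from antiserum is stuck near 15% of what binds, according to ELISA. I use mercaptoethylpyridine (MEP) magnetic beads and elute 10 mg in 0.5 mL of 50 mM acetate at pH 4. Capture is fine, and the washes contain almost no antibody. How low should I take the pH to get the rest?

Hold the pH at 4 and raise the acetate tenfold, to 0.5 M. With beads as concentrated as your 20 mg/mL, dilute buffer can strand most of the antibody, and extra acidity may achieve little. Ten minutes of mixing in the stronger buffer should free about three quarters, although the product will be less pure. Keep the full 0.5 mL, because crowding the beads reduces release. This does not work equally well for everyone, so compare 0.05–1 M on matched aliquots by ELISA and SDS-PAGE, and go no stronger than your yield requires.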